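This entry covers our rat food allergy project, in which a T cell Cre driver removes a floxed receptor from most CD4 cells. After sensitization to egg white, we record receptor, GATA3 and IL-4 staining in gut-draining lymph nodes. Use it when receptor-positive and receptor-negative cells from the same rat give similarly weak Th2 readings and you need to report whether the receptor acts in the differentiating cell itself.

1. Check receptor-positive cells against identically sensitized control rats. If they fall short, withhold judgment, because a deleted majority making little IL-4 can hold back intact neighbors and conceal an intrinsic defect.
2. Genotype sorted positive cells. Leftover protein can disguise deletion, and the cytokine explanation rests on limited mouse evidence.
3. Reconstitute irradiated, histocompatible rats with equal amounts of mutant and control marrow, marked to distinguish both donors from the host. This is the essential step because it replenishes cytokine producers. Their expected fraction is 1 − (mutant share × deletion efficiency).
4. Leave at least eight weeks and confirm T cell recovery before sensitizing, so that both grafts can contribute.
5. Score GATA3+ IL-4+ cells among each donor's live single CD4 T cells. Exclude receptor-positive cells from the mutant gate, since they dilute any defect.
6. Require a strong control donor response, using control-only chimeras as the benchmark. Otherwise repeat with less mutant marrow, because shared failure is uninterpretable.
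7. Compare donors with a paired test, since they shared one animal. Continued mutant failure indicates an intrinsic requirement, while full recovery suggests an environmental cause.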